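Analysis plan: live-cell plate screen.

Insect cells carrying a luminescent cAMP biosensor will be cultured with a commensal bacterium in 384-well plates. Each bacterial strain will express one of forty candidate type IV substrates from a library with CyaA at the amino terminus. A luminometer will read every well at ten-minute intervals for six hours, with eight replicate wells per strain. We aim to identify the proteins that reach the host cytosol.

Before screening, we will add a matching carboxy-terminal CyaA library, giving eighty fusions with the same promoter and backbone. If space is short, replicate wells will be reduced. Frequent readings and a sensitive detector cannot reveal a fusion that never leaves the bacterium. Some substrates move efficiently only with carboxy-terminal CyaA, contrary to what the usual signal position suggests, and shared domains do not reliably predict the preference.

Each fusion will be checked for expression and run in wild type and a secretion mutant. Every plate will carry cells alone and a reporter-only strain to establish background luminescence. A validated substrate must show secretion dependence on this instrument.

We will calculate the area under each curve and assess each orientation without pooling. A hit requires one orientation to exceed background across independent runs, with a clear reduction in the mutant. One flat curve with an untested partner is inconclusive regardless of expression. Two expressed, negative fusions will be recorded as "translocation not detected in either orientation over six hours". Because evidence on its frequency is sparse, we will also tabulate disagreement between orientations.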